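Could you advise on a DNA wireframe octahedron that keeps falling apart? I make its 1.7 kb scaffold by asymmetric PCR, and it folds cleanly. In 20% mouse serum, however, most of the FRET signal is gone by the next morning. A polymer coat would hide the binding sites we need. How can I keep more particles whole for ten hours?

Remake the scaffold with 20% α-thio-dNTPs, using 40 µM thio and 160 µM normal nucleotide for each base. The resulting phosphorothioate linkages resist nucleases. Protection peaks around 15–20%, where you can expect roughly twice as many intact particles at ten hours. Resist going higher just because the PCR still works. Folding suffers at 35% and is poor at 50%, and extra staples are unlikely to help. This optimum rests on one geometry, so compare your octahedron with an unmodified control by microscopy and serum FRET, and reduce the share if more scaffold stays unfolded.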